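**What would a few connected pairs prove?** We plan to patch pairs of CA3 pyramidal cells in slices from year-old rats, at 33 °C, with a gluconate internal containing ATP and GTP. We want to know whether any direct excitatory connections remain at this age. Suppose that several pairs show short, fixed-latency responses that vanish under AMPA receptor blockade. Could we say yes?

**Best answer.** Your instrument brings its own chemicals to the working synapse, and such tools can change what they report. Strongly expressed slow calcium indicators, for instance, make the mouse dentate neurons they monitor more excitable.

In CA3, patching can hide connections, possibly because approaching pipettes spill ATP and GTP, so that 1% or less is detected where other methods find 4–5%. But that misleads only when a conclusion rests on how many pairs stay silent. Yours rests on those that respond. Suppression may well cost you some connections, but it cannot create the ones you see.

So yes, and use your usual internal. Evoke single presynaptic spikes, average the responses, document their latency and blockade, and report that direct excitatory connections persist in year-old rats.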